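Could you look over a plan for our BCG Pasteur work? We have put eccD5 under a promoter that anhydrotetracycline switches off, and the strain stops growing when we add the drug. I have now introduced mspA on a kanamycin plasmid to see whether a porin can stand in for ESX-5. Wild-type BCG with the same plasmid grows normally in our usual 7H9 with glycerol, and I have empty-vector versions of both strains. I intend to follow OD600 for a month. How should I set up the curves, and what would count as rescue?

The usual approach is to run the curves in commercial 7H9, but its copper and zinc can make full rescue look late and partial. Each is present at only about 4 µM, yet either alone can inhibit an ESX-5 knockdown expressing MspA. Dropping copper is therefore not enough. Your healthy wild type does not clear the medium, because it can tolerate metals that inhibit the conditional strain even without repression.

1. Prepare medium with neither copper nor zinc added. Per litre, use 2.5 g Na₂HPO₄, 1 g KH₂PO₄, 0.5 g monosodium glutamate, 0.5 g ammonium sulfate, 50 mg MgSO₄·7H₂O, 1 mg pyridoxine hydrochloride, 0.5 mg biotin and 0.5 mg CaCl₂, with 0.5% glycerol and 0.01% tyloxapol. Leave out iron, albumin enrichment and Tween too.

2. Expect slower, thinner cultures, and compare strains only within one medium. If growth is too poor, restore 40 mg/L ferric ammonium citrate first, since iron is the metal expected to be tolerated.

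3. Grow all four strains with and without repression. Keep kanamycin equal throughout, because it can chelate copper and hide sensitivity. Include cultures without glycerol.

4. Give the repressed cultures 100 ng/mL anhydrotetracycline for three days beforehand. Wash every culture, inoculate at OD600 0.01, and replenish the drug weekly.

5. In separate flasks, add back 1 mg/L copper sulfate hydrate, 1 mg/L zinc sulfate hydrate or 40 mg/L ferric ammonium citrate. The evidence is limited to one M. tuberculosis strain on glycerol, so these flasks establish what your BCG tolerates. If the unrepressed porin strain trails its empty-vector partner, suspect metals first.

Call it rescue when the repressed porin strain matches the unrepressed controls, the repressed vector strain stays inhibited, and nothing grows without glycerol. Confirm EccD5 depletion by immunoblot, and check that the lipid PDIM is retained, since losing it also raises permeability. Treat very late growth as possible adaptation or suppressor mutation.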